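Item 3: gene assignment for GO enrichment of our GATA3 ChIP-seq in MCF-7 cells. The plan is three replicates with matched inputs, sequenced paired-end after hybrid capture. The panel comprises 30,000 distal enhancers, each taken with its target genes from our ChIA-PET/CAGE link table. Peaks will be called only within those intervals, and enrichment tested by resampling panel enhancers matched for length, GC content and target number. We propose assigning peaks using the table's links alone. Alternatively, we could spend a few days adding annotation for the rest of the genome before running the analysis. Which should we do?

A link table covering only distal enhancers would worry me for ordinary genome-wide ChIP-seq. GATA3 sites are a mixture of promoter and distal sites, and assigning them all through such a table would silently discard whole classes. Here, however, the libraries are captured on 30,000 enhancers, peaks are called only inside those intervals, and each interval was chosen together with its targets. Every possible peak therefore already has an assignment. Off-target reads will exist, but they cannot become peaks, so annotation elsewhere would have nothing to attach to.

The enhancers themselves are not all alike. Longer ones offer more room for a peak, GC content affects capture and amplification, and those with many targets contribute more GO terms. The resampling matches on precisely those properties, while the matched inputs account for uneven recovery and for the amplified regions of MCF-7. Panel genes also differ from genes at large, since ChIA-PET and CAGE favour expressed, well-connected promoters. That would produce spurious enrichment against a whole-genome background, but the null here is drawn from the same panel and passes through the same links, so it shares that selection.

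Link quality probably varies too, and some real targets will be missing. Would the extra days repair that? Annotating other regions would not improve the links for these enhancers. Adding nearest-gene guesses within the panel would mix two standards of evidence, with no assurance that the added genes were right.

What remains is the scope of the result. The analysis asks which functions are overrepresented among targets of GATA3-bound panel enhancers, relative to comparable panel enhancers. It cannot describe GATA3 binding at promoters or uncaptured sites, but that boundary is set by the capture, and no amount of annotation would supply the missing measurements.

I would assign the peaks from the table's links alone and run the analysis as proposed.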